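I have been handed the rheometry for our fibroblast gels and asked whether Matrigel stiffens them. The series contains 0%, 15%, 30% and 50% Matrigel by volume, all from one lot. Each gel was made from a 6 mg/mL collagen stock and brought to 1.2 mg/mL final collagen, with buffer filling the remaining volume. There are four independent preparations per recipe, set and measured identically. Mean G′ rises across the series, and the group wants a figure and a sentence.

A hasty write-up could wrongly dismiss this rise as an artefact, on the grounds that half-Matrigel blends ought to be soft. That expectation belongs to dilute collagen and similarly stiff Matrigel mixed directly by volume. There, each addition of Matrigel displaces collagen, the fibrils lose connections, and G′ tends to fall below both pure gels at 50–75% Matrigel.

Does any collagen get displaced here? Every millilitre contains 200 µL of the 6 mg/mL stock, giving 1.2 mg/mL throughout. Matrigel replaces only buffer. Total protein therefore rises while collagen stays constant, and stiffening is entirely plausible.

I can do the ordinary analysis. I will plot each preparation's G′ against Matrigel percentage, check the residuals, and run a one-way ANOVA with Dunnett's comparisons against collagen alone. I will report the differences with confidence intervals. If those support the rise, my sentence will say that adding this lot of Matrigel stiffens 1.2 mg/mL collagen gels over the range tested.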